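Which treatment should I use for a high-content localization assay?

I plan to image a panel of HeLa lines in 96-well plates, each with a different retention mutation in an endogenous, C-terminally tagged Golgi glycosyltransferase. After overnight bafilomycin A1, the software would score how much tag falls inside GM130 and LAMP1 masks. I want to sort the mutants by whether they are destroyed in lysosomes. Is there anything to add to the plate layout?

Add wells given E64d, leupeptin and pepstatin A for 24 hours without bafilomycin. Long bafilomycin exposure can leave a poorly retained protein staining in the Golgi, so your software could misclassify a mutant that normally reaches lysosomes. That behavior is known only from unquantified GNPTαβ staining in one LYSET-knockout line, and the paired wells will help show whether your enzyme shares it. Include untreated and wild-type wells, plus a target knockout to measure antibody background near the Golgi.

Back up the plates with blots. Probe untreated lysates for the tag at long exposure, looking for small bands enriched in mutants. These are probably digestion products, but they don't tell you where digestion occurs. Then isolate lysosomes from wild-type and mutant cells, both untreated and after the same inhibitors. You need both arms because active lysosomes may leave too little protein to detect.

Score lysosomal staining under protease inhibitors as delivery, even if the bafilomycin well shows Golgi. For mutants without lysosomal staining, call delivery if their isolated lysosomes hold extra protein or fragments in either arm, and mark the rest unresolved.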